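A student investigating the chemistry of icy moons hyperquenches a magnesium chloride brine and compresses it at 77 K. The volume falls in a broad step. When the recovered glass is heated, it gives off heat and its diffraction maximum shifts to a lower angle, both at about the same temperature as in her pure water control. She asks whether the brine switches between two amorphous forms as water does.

Question 1. Why is the resemblance to water insufficient?

Answer. A solute-dominated glass may become mobile at that same temperature. It then releases its stored densification, producing heat and a halo shift through relaxation alone.

Question 2. Which experiment separates the possibilities?

Answer. She should compare glass transitions before and after expansion, across a series from water to concentrated brine. She pressure-anneals each glass, scans just past the exotherm without crystallization, anneals near 128 K for half an hour, cools, and rescans. Two distinct transitions support polyamorphism. A single large one, shared by both scans and the concentrated brine, points to relaxation. Evidence across laboratories is mixed, so she must check temperatures and concentration limits for her own salt.

Question 3. Suppose her rescan shows a large step near 140 K. Has she demonstrated relaxation?

Answer. She has not, because polyamorphic samples can do that too. The pressure-annealed dense glass must also have lost its separate, lower transition. Diffraction every 2 K should agree, showing smooth drift without coexisting halos, although broad halos can conceal coexistence.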